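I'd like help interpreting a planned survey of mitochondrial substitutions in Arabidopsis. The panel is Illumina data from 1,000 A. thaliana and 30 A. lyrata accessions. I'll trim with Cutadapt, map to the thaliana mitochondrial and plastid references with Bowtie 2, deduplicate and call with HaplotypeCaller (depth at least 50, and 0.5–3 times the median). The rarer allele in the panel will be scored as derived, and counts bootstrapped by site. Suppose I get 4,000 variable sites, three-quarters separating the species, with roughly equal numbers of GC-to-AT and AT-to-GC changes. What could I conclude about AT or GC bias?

You could conclude very little about bias from those totals. At sites separating the species, the lyrata allele is always rarer, because lyrata makes up only 30 of 1,030 accessions. It gets scored as derived whichever lineage mutated, so every change on the thaliana branch is read backwards. With similar branch lengths and spectra, about half of those 3,000 sites are flipped, making even a strong bias look balanced. Bootstrapping will only put tight intervals around that artefact.

Polarize those sites with an outgroup such as Capsella. Separately analyse the roughly 1,000 within-species polymorphisms, where rare alleles usually are derived, and normalize counts by the available GC and AT sites.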